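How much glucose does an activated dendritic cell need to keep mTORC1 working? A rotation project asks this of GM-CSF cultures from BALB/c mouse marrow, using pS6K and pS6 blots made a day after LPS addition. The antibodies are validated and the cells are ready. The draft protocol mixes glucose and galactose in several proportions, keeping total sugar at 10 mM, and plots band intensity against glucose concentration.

Leave out the galactose and let total sugar fall with the glucose. The reason follows from what sets band intensity.

1. S6K and S6 phosphorylation depend on mTORC1, which AMPK inhibits when energy runs short.
2. ATP supply is roughly the sum of glycolytic and respiratory production.
3. After LPS, nitric oxide suppresses the respiratory term. Reducing glucose alone therefore creates a shortfall, activates AMPK and weakens the bands.
4. Replacing glucose with galactose also shrinks the glycolytic term, but nitric oxide production ceases and respiration grows enough to compensate.
5. AMPK is consequently quiet at both ends of the mixed series, so the curve could be flat and reveal no threshold.

Prepare 10, 4, 2, 1, 0.5 and 0 mM glucose using dialysed serum. Wash cells into these media after 8 hours of normal activation, and harvest around 20 hours later. Find where pS6K approaches a 20 nM rapamycin control, confirming that the cells survive and that the AMPK marker pACC increases. Do not locate this threshold using HIF1α, which can be lost while mTORC1 is still active.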